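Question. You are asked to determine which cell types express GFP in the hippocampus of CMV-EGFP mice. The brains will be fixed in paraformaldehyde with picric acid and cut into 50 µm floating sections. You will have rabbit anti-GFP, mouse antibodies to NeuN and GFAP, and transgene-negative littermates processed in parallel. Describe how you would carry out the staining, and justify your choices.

Model answer. The obvious worry is nonspecific staining, but the transgene-negative littermates will reveal that.

They cannot reveal signal that is missing, and this design asks a probe to find a small site after the sample has been treated with something that could cover it. A probe reports only the sites that it can reach, so such treatments can create false negatives. For example, coating a membrane with blocking protein can erase a test protein's real binding to lipids spotted there, possibly by burying their head groups.

Here the site is on GFP, and the covering probably comes from aldehyde crosslinks. The resulting undercount would be easy to mistake for a promoter that prefers certain cells.

In this tissue, routine staining is known to give bright neurons but weak astrocytes, even when both express the reporter. The size of the loss is not established. I would therefore split adjacent sections from each animal, littermates included. One set would be heated before blocking, in 0.1 M Tris at pH 8.0 with 50 mM glycine, for 15 minutes at 80°C. I would stain and image both sets identically, setting thresholds from the matching negative tissue. If heating increased the fraction of GFAP-positive cells showing GFP while negatives stayed blank, I would use it throughout.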